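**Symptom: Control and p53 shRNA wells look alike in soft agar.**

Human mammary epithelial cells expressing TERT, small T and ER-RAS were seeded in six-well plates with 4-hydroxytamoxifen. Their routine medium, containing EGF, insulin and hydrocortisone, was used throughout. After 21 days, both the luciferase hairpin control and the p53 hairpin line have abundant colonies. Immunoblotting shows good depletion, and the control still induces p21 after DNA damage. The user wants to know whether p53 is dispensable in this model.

**Likely cause:** Uninterrupted supplements can let p53-intact cells grow in agar, possibly by sparing them the stress that engages p53. A stronger hairpin will not lower that background.

**Remedy:** Delay EGF, insulin and hydrocortisone for three days.

1. Wash uninduced cells in medium lacking all three.
2. Seed in 0.35% agar over a 0.6% base. Both layers and the overlay should contain 4-hydroxytamoxifen and none of the three supplements.
3. On day 3, feed equal volumes of complete medium with inducer. Repeat every two to three days, and count at about three weeks.

Run both lines alongside continuously supplemented and uninduced wells. Look for sparse control colonies and plentiful knockdown colonies.

**If it persists:** Check for serum or pituitary extract, then lengthen the delay. If both lines fail, check viability and shorten it. Use adherent cultures to verify RAS activation and compare survival without supplements.

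**Limits:** Three days is a working duration from one mammary system. Describe any difference as p53-dependent colony formation after transient deprivation, since stress tolerance may contribute.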